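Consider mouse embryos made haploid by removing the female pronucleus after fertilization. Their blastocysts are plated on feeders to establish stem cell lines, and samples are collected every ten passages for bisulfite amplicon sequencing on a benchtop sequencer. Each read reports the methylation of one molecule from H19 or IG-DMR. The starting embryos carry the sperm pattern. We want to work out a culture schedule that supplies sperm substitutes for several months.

Each read represents one cell's only allele. If a fraction p loses methylation per passage without recovery, then, ignoring selection, (1 − p)^n stays methylated after n passages. Even slow loss therefore accumulates. Loss continues in serum with a2i, yet outgrowths started without serum fail to passage, so serum exposure must be brief. Plate in DMEM with 15% serum and change permanently to serum-free N2B27 after one or two passages. Hold CGP77675 (1.5 µM), CHIR99021 (3 µM) and LIF (1,000 U/mL) constant. Serum's role is probable but unproven, so compare early and late reads.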